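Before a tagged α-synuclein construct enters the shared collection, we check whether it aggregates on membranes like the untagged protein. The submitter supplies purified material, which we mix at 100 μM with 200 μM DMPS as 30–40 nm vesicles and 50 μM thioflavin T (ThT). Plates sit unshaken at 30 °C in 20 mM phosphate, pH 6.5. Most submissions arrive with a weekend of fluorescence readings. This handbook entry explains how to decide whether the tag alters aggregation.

A weekend cannot settle this. Under these conditions, wild type levels off within a day, whereas a slow variant may remain dark, or rest between rises, for 200–300 h and then become at least 50 times brighter. An apparently inhibitory tag might only be delaying aggregation.

1. Schedule readings every 20 minutes for 600 h, and never collect less than 400 h. This matters most, because even two weeks can miss a rise. Use nonbinding plates, foil seals and 0.01% sodium azide to limit adsorption, evaporation and microbial growth.

2. Lock the gain with the untagged plateau under 1% of full scale. A saturated detector draws a convincing but false plateau.

3. Collect a circular dichroism spectrum at the outset, and fill extra wells for spectra and electron microscopy at 200, 400 and 600 h. Fibrils can thicken and gain β-sheet without any change in ThT.

4. From 400 h, consider finishing only if all constructs have risen and settled. As an unvalidated working rule, each well's 12 h medians over the latest 100 h should span less than 5% of its total rise. Any new rise resets that clock. At 600 h, continue or mark unresolved wells as still rising or not detected.

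5. List the midpoint and height of every transition, and rank constructs at several common times. View single wells on a logarithmic axis, since large late steps hide small early ones.

6. Before trusting or discarding a late rise, repeat it with independently purified protein, and look for a stronger β-sheet signal near 218 nm and visible fibrils.

7. Assay the remaining soluble protein when yield matters, because fibril forms may bind the dye differently.

The schedule derives from a single laboratory, and even 600 h does not prove completion. Treat each new tag's first run as a pilot, and let the slowest construct's last transition set later run lengths.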